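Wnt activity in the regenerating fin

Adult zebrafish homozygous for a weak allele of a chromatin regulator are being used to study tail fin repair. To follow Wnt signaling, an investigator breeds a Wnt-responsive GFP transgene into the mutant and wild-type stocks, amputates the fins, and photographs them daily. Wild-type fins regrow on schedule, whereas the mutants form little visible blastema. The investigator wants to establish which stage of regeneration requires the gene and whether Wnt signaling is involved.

Most people would first compare GFP between the two stocks, taking normal regrowth in transgenic wild types as proof that the reporter is harmless. However, healthy fins have reserves that a hypomorph may lack. A small disturbance from the transgene or linked DNA could turn slow outgrowth into apparent failure to begin. The fly reporter dpp-lacZ can distort an eye phenotype in this way. How often other reporters do so is unknown, so each combination needs checking.

Breed wild-type and mutant siblings, each with and without the transgene, and keep them at one temperature. Score blastema formation and regrowth length without using GFP. Then compare the mutant's deficit in carriers with its deficit in noncarriers. A difference identifies the reporter chromosome as a modifier, although it does not reveal the mechanism.

Assign the affected stage from noncarriers, and assess their Wnt activity through an endogenous target such as axin2. Confirm the defect with another allele and a rescue. GFP becomes a reasonable readout if mutants are equally affected with and without it, under conditions where regeneration could still deteriorate.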